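Protein clumped on silica beads and left overnight with trypsin at room temperature yields neatly cleaved peptides. Yet fewer proteins are identified than with a brief, hot protocol, possibly because the clumps stay closed. The cleavage score describes only what came out.

Similarly, antibody staining of intact T cells can suggest that the receptor TIM-3 is dwindling when it is accumulating internally. Each readout can look convincing while omitting material that the reagent never met.

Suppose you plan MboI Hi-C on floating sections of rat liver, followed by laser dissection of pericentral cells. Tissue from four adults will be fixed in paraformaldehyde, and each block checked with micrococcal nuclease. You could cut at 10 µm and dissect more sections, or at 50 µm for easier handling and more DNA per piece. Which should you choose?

Match the parts first.

| Case | Reagent | Barrier | Misleading evidence |
|---|---|---|---|
| Beads | Trypsin | Possibly the clump | Clean cleavage |
| T cells | Antibody | Membrane | Surface signal |
| Sections | MboI | Probably fixed tissue | Nuclease ladder |

The thicker sections may therefore supply more DNA but a smaller share of useful contacts. In mouse liver, MboI works poorly above about 10 µm, even where micrococcal nuclease succeeds. Suspect a similar limit in rat, although it is unconfirmed.

Choose 10 µm. Heat and detergent help in the other cases, but don't count on them to replace thin cutting. Begin with 1% paraformaldehyde for 4 h at 17°C, which lets thin mouse sections endure 1.2% SDS at 65°C for an hour. Before committing your samples, digest 10, 20 and 50 µm sections with MboI itself. A suitable thickness should give a shorter smear that returns to a sharp high-molecular-weight band on ligation.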